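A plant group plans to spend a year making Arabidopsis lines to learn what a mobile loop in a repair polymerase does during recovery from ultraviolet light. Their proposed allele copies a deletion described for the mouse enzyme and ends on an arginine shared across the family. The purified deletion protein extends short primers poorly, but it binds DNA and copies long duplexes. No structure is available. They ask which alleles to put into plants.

Question 1. Why might the proposed allele mislead them?

It removes both the loop's body and a possible primer contact, since conserved arginines at loop edges can hold DNA in position. Sensitive plants might reflect that one missing residue. The controls cannot settle this, because losing one contact can spare both binding and activity on long duplexes.

Question 2. What should they compare first?

They should purify an interior deletion that keeps the conserved edges, the original deletion with only the arginine restored, and an intact protein with that arginine changed to alanine. They should titrate these, the original deletion and wild type across a thousandfold range on short primers, recording the enzyme needed for equal extension.

Question 3. How does the outcome guide the planting?

An active interior deletion and add-back, with a weak point mutant, place the defect at the hinge. A folded but weak interior deletion implicates the body. Either way, the interior deletion is the allele that tests the loop. The add-back and point mutant should accompany it, because primer extension cannot establish what ultraviolet recovery requires.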